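Every assay has an input below which it shows nothing, and that level differs among targets. Consider mapping a regulatory protein's DNA sites in two bacterial strains. At low induction, one strain can lack many signals despite having just as much protein, probably because less is in the tightly binding, phosphorylated form. Higher induction recovers some. Conditions adequate for one target have understated what another can do.

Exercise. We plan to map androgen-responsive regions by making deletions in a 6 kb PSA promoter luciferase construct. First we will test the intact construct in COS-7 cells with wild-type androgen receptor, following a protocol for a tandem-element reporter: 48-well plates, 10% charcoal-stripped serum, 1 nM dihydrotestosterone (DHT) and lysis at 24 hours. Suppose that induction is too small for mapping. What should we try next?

Solution. The input was inherited from another target, so a weak result may only mean that this one has a higher threshold. The tandem reporter stands for the readily mapped strain, PSA for the other, and DHT for the inducer. The resemblance implies nothing about phosphorylation here, but warns that we might rebuild a sound construct.

In COS-7 cells, PSA can need far more DHT than receptor affinity suggests. It can go from under twofold induction at 1 nM to about twentyfold at 10 nM, although tandem elements already respond well at 1 nM. The reason is untested and laboratories' findings vary, so check directly.

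Run both reporters with vehicle, 1 and 10 nM, including wells without receptor. If the tandem reporter responds at 1 nM and PSA only at 10 nM, the construct is probably fine. Add 2, 3 and 5 nM to locate the rise, and 30 and 100 nM to seek the plateau. Then compare the deletions at one dose on the rise and one near the top.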